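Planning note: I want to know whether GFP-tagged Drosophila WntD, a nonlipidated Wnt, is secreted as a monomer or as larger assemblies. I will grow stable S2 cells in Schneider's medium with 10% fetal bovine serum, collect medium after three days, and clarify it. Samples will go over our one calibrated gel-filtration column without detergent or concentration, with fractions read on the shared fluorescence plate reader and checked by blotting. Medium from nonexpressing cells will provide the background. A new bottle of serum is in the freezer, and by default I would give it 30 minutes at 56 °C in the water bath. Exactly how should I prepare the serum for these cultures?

The serum matters here only if it changes the apparent size of WntD or obscures its detection, so the question is whether heating makes either more likely.

Serum supplies lipoproteins and carrier proteins such as afamin, which associate with ordinary Wnts and can make a single molecule elute as a large complex. Those associations depend largely on the Wnt's lipid, which WntD lacks, so there is little reason to delipidate the serum and risk poorer growth. Binding to some other serum protein remains possible, but it could occur in heated or unheated serum and gives no grounds for choosing between them.

Heating also denatures a small fraction of serum protein and can produce aggregates. However, WntD is secreted after the serum has cooled and never experiences 56 °C itself. Clarification removes coarse precipitate, and nothing stated suggests that the remaining soluble aggregates would capture much of the fusion. They may scatter light near the void volume, while albumin-bound pigments may fluoresce near the expected position of the monomer. Both signals will also appear in medium from nonexpressing cells grown in the same serum, and neither would give a WntD-GFP band on the blot.

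Serum proteases that survive heating could release GFP over three days and create a misleading small peak, but the blot distinguishes free GFP from intact fusion. The tag's own tendency to dimerize is negligible, because ordinary GFP variants associate at around a hundred micromolar, far above the level expected in unconcentrated medium.

Heat inactivation is therefore unlikely to distort the result, and it is routine for S2 cells. The bottle should be thawed, mixed, held at 56 °C for the usual 30 minutes with occasional swirling, then cooled and used at 10% for both expressing and background cultures.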